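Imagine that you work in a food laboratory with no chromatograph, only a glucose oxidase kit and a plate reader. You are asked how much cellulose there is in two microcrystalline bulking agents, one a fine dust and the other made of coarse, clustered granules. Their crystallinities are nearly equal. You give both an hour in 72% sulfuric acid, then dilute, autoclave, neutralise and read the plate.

Report those readings straight away and you may call the granules impure when they simply failed to dissolve. Your kit sees only liberated glucose, and equal crystallinity does not guarantee equal hydrolysis. So ball-mill the granules, dry them, and swell them for four hours at room temperature before diluting. That duration is only lightly tested, so keep a one-hour set beside it. If glucose climbs, the hour was inadequate. Spin the tubes to find leftovers, calculate glucan against dry weight, and declare whatever is missing, which may still be several percent.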